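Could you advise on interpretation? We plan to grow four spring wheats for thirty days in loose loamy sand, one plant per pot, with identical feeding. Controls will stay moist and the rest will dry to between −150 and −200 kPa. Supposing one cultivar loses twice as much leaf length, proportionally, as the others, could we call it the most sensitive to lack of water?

Your claim names one cause, whereas your manipulation delivers a pair. Whenever two stresses rise together, the worst performer could be vulnerable to either. Drying makes soil harder to penetrate as well as harder to draw water from, so you might condemn a wheat that handles scarcity perfectly well.

Even loose loamy sand can roughly triple in resistance, from 0.3 to 1 MPa, by −200 kPa. Wheat makes shorter leaves and fewer tillers at 0.75 MPa with all the water it needs. Indirect evidence suggests that screens like yours may chiefly rank that response.

Measure resistance with a small penetrometer, look for thicker roots in dry pots, and test whether that cultivar also fares worst in wet sand loaded to 0.75 MPa. Until then, write "sensitive to moderate soil drying, quite possibly through hardening", and add that sensitivity to water shortage has not been shown.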